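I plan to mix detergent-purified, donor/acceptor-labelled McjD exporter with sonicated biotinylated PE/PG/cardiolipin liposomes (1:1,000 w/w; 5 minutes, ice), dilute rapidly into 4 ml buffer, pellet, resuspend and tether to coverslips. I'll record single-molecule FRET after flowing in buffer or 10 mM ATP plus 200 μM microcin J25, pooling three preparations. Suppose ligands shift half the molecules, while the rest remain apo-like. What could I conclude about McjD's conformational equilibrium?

Reading the split as an equilibrium requires every transporter to encounter the ligands. Outside the vesicles, supply is ample: 10 mM ATP is well above typical ABC exporter Michaelis constants of roughly 0.1–1 mM, and sparse tethered protein cannot appreciably deplete either ligand.

Access is the difficulty. A roughly 50 nm vesicle contains about 15 MDa of lipid, so a 130 kDa dimer at 1:1,000 gives about one transporter per ten vesicles. Each occupied vesicle usually holds one, in a fixed orientation. Matching the external ATP concentration would take roughly 200 molecules in the lumen, but highly charged ATP needs many hours or longer to cross an intact bilayer, against minutes for the recording. Dilution and pelleting remove most of the detergent that might cause leaks, and the vesicles seal before ATP arrives. The 2 kDa peptide cannot be assumed to cross freely either.

Transporters with their nucleotide-binding domains inside will therefore fluoresce normally but remain apo. Insertion into preformed liposomes can favour leaving bulky domains outside, but nothing here establishes that bias. An inward fraction of roughly 30–50% is plausible and would explain most or all of the nonresponders. Pooling preparations would preserve this effect.

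Hydrolysis, if magnesium is present, could also return accessible molecules to an apo-like state. With cycles plausibly lasting around a second or longer, traces that bleach on a similar timescale would not distinguish these from molecules that never respond.

The result would show that about half the molecules change conformation on ligand addition, but would not establish a 50:50 equilibrium or an equilibrium constant near one. Accessible McjD might be almost completely shifted. Resolving this requires measuring orientation, for example by protease accessibility with and without detergent, or supplying both ligands on both sides by freeze–thaw loading, using non-hydrolysing conditions so that the small luminal ATP pool lasts.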